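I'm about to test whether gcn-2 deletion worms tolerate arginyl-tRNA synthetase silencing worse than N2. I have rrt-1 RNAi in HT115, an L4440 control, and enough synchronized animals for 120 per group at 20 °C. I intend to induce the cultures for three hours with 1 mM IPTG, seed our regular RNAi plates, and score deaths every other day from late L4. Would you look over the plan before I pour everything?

Survival curves in this assay arise from two things: how much synthetase the RNAi removes, and how well the worm compensates. GCN-2 probably compensates only for partial loss. At 1 mM IPTG, expect both strains to die early and together, whereas gentler induction can reveal mutants living roughly 10–15% less than N2.

Hold off on the big batch, and make 0.25 mM your starting condition. It is not an established optimum, so pilot it between 0.1 and 1 mM. Keep your three-hour induction and L4 start, and seed at a fixed density. Pour pilot plates to match each culture, because regular 1 mM plates could undo the reduction.

Adopt whichever dose costs N2 about 15–20% of its lifespan, ideally with a neighboring dose too. Induce L4440 identically for both strains, and establish by qRT-PCR that rrt-1 falls similarly in each. Report the log-rank comparison of treated strains and each strain's loss, 1 − (mean on rrt-1 / mean on L4440). Go lower if both still collapse together, and higher if neither is affected.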